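Could something still in your construct be hiding its activity? A receptor displayed on yeast can become almost unrecognisable to fold-sensitive antibodies if it keeps a short hydrophobic segment from beside the membrane. The segment probably causes aggregation, and removing it improves display.

Talin, a cell-adhesion protein that folds back on itself, can capture more of a partner after losing a domain that binds that partner, possibly because other sites become exposed. In each case, less protein reveals more ability.

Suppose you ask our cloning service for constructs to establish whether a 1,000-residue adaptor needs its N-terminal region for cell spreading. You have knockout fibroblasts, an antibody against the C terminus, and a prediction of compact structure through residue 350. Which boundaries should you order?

Boundaries inside a structure leave fragments that may obstruct their neighbours. Like the receptor's sticky segment or talin's restraining contacts, a stump of your region could hide a competent remainder and make the region seem indispensable.

Whatever shorter cuts you order, include complete deletions, here through about 355, 370 and 385. Function can recover with a longer truncation, so inactive partial deletions prove no requirement, however normal their bands. We also recommend the N-terminal half alone. Score spreading against wild type and empty vector, including constructs that mislocalize, and confirm recovery in independent isolates. If you test only partial deletions and they fail, report the requirement as unresolved.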